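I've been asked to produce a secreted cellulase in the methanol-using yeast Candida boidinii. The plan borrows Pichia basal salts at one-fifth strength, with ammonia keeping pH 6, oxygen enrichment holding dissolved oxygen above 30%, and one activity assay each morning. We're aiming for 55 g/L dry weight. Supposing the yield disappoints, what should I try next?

Everyone will suggest more aeration, but dissolved oxygen is already controlled.

What strikes me is that a choice made for handling reasons also alters the diet. When that goes unmeasured, underfeeding gets blamed on the biology under study. Worm researchers risk this with high doses of ethanol-dissolved auxin, used to remove a tagged protein: for unknown reasons the worms' bacterial food grows less well, so hunger can masquerade as protein loss.

In my vessel, cutting phosphoric acid cuts the ammonia needed to neutralize it. I'd start with about 70 mM ammonium instead of 350, and might end up replacing a perfectly good promoter.

Pichia in this medium can abruptly lose its entire product to proteolysis, possibly through nitrogen starvation, so it needs ammonium chloride from the beginning. I don't know that Candida does likewise, and morning assays could miss it. I'll put 5 g/L into one vessel before adjusting the pH and run an unsupplemented one alongside. Sampling both every few hours, I'll look for falling ammonium and a disappearing band on reducing gels.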